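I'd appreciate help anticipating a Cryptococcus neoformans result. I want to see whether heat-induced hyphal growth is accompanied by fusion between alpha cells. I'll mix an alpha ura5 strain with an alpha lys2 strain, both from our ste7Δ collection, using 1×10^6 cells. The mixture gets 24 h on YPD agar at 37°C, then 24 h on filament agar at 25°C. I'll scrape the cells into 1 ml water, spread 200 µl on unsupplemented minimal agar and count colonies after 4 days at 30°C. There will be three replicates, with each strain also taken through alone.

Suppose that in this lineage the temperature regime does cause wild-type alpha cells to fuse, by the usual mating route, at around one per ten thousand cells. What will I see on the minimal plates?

You will see essentially no colonies from the mixture, just as with each strain alone, apart from any rare revertants.

At the wild-type rate, plating a fifth of a million cells would give roughly 20 prototrophs, and more after growth. But can your testers fuse? Ste7 is the MAP kinase kinase of the pheromone response pathway, which the usual mating route requires. Both partners lack it, so they are effectively sterile and their auxotrophies won't complement. Blank plates would therefore say nothing about whether heat promotes fusion.

Use STE7-intact alpha ura5 and lys2 strains, include a marked a × alpha cross as a positive control, and keep the ste7Δ pair to test pathway dependence.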